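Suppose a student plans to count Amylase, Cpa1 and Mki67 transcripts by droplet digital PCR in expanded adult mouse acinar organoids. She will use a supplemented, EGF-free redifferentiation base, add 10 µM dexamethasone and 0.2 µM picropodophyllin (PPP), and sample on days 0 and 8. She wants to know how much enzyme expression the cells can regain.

Droplet counts come from the RNA present at harvest, which reflects both the start of redifferentiation and any suppression afterward.

**1. What feeding schedule should she follow?**

She should give both drugs for four days, then feed base alone for four, retaining nicotinamide and the other supplements. This strongly induces Amylase and Cpa1. Dosing throughout misses that late increase, so even precise counts would understate what the cells can regain.

**2. Would fewer Mki67 copies show success?**

No. Mki67 decreases under both schedules. She must judge by the two enzyme transcripts, expecting partial recovery.

**3. Why does longer exposure give less, and does the reason affect her plan?**

It is known that late dexamethasone lowers both transcripts and late PPP lowers Amylase. The cause is unsettled. Signals that launch redifferentiation may oppose enzyme expression once cells turn acinar, which would fit the drugs lowering some markers in fresh acini. Stress or cell loss from accumulated exposure also remains possible. Removal works in either case, so she should stop both drugs on day 4.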